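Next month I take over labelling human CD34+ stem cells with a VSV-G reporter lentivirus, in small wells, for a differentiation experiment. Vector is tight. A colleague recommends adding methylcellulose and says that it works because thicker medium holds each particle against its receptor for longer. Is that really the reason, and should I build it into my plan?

Longer contact is possible, but it hasn't been demonstrated, and the polymer itself may play a part. The improvement does extend to CD34+ cells, with VSV-G as well as BaEV, so I can use it whatever the explanation. That beats spending scarce vector on a bigger dose. I'll look up the percentage of 56 kDa methylcellulose giving 3 centipoise, then add 3% stock in IMDM at total well volume × that percentage / 3. I'll transduce in this for 24 hours, wash with warm medium and return the cells to culture.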